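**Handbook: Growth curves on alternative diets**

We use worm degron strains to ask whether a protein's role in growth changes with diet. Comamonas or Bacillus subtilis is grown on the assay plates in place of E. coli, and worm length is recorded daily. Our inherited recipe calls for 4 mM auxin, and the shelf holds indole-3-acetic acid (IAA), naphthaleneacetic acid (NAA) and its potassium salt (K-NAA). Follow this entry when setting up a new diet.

1. Record the auxin's form and solvent, because a shared active ion does not guarantee equivalent plates.
2. Try K-NAA in water to rescue sparse lawns. At 4 mM, E. coli generally fares worse with either IAA or NAA in ethanol.
3. Compare equally inoculated lawns before adding worms, because that evidence is slim and may not extend to these species.
4. Run trial growth curves with both K-NAA and IAA, including solvent-matched plates and untagged worms. Neither auxin is dependably better, and using only one could hide a defect.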